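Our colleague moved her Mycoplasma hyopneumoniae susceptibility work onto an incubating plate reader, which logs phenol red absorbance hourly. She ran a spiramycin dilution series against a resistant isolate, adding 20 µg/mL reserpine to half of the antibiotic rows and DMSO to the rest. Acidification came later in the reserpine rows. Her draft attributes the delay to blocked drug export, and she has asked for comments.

Comparing the two sets of curves is what nearly anyone would do first, but 20 µg/mL reserpine slows this organism even without spiramycin. The reader tracks acid production, so it cannot separate that effect from pump inhibition. She should rerun at 5 µg/mL, a dose that can preserve growth and still lower macrolide MICs enormously. Few strains have been characterized, so her antibiotic-free reserpine and DMSO traces must overlap, as should four days of colony counts. Otherwise, she should reduce the dose further. Only then would a repeatable MIC decrease of fourfold or more support her interpretation.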